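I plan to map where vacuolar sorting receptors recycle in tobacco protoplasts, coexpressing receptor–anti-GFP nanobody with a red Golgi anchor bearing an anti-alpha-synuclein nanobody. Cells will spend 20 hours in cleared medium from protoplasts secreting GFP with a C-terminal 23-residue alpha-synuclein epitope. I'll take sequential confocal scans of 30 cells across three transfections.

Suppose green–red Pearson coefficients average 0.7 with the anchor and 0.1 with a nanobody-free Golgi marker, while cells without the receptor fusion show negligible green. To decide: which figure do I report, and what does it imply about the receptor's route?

I'm borrowing two tools, so I should check what each assumes. The GFP nanobody relies on an intact, folded GFP surface. Could my tag obstruct it? A flexible 23-residue tail is unlikely to cover that surface, and these nanobodies routinely bind GFP fusions. Obstruction would also weaken labelling, whereas I see green that depends on the receptor and accumulates with the anchor. Binding is evidently sufficient.

Pearson analysis works best on flat, still cells with little autofluorescence. My protoplasts have a thin rim of cytoplasm, chloroplasts and mobile Golgi stacks, often with early endosomes close by. Crowding could inflate the correlation, while movement between sequential scans would lower it. But the nanobody-free marker shares that geometry and gives only 0.1, and cells without the receptor fusion show negligible green. These effects can't plausibly supply a difference of 0.6.

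The trap also relies on the anchor staying in the Golgi. If it visited the surface or endosomes appreciably, it could collect GFP there, but then I'd expect green in cells lacking the receptor fusion. The receptor might instead pull some anchor out of the stacks. To give 0.7, however, much of the red signal would have to move, which should noticeably alter its pattern. I think capture of passing receptors by a resident anchor is much likelier, and I can look at the red pattern in the same images.

I'll report both figures, with 0.7 as the trapping result and 0.1 as its control. Together they indicate that receptors which picked up endocytosed GFP travel back to the Golgi compartment holding the anchor. The low control value means few are there at any moment, consistent with brief passage, while the anchor accumulates visitors over 20 hours. The 0.7 is neither the normal Golgi distribution nor 70% of receptors, and it doesn't tell me their recycling rate.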